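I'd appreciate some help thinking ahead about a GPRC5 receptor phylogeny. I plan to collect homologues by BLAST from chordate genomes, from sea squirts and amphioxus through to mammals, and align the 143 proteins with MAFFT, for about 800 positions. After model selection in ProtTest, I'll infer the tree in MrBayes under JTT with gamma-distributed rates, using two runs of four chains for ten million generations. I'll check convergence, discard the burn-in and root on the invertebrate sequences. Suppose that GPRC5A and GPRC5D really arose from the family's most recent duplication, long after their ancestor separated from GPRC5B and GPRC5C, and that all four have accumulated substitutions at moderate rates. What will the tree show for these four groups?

The tree should show GPRC5A and GPRC5D as sister clades, very likely with a posterior probability at or near 1. GPRC5B and GPRC5C should each form their own clade outside that pair. Within each group, the sequences should broadly follow species relationships, with some weakly resolved nodes.

The reason is the long interval between the separation of the A/D ancestor and its duplication. Substitutions accumulated during that time are inherited by both copies, producing a long internal branch. At moderate rates, an alignment of about 800 positions should preserve plenty of that signal, even if the gappy termini contribute little. Your broad sampling also helps by breaking up long branches.

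Could the grouping depend on your choosing Bayesian inference? Methods tend to disagree when internal branches are very short, or when rapidly evolving lineages become saturated and attract one another. Your scenario has neither feature at this node, so maximum likelihood, and very probably neighbour joining, would recover the same pair. Bootstrap values might be somewhat lower than the posterior probabilities, but the grouping would stand.

Whether B and C are themselves sisters, or branch off successively, depends on the earlier duplications, which your assumptions leave open. Either way, the node joining A and D should be nested inside the family, consistent with their origin in its most recent duplication.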